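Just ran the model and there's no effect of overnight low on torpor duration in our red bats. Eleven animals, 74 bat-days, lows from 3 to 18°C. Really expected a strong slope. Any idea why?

My best bet is that overnight low isn't the temperature that sets duration. Red bats roost exposed in foliage and often rewarm passively, so a cold dawn followed by sunshine can give a shorter bout than a mild, overcast day. Try daytime mean temperature, ideally at the roost, and plot arousal times against the morning warming.

Next, check the scoring. Splitting multiday bouts into bat-days caps duration at 24 hours, and scoring only daylight hours misses the extra torpor on cold nights. Dropping torpor-free days also flattens the slope. Plot duration against the low, coloured by bat, and look for a ceiling or missing zeros, then rescore using whole bouts or total hours including zeros. Cutoffs based on modal or pre-emergence skin temperature can also hide torpor in cold spells, when both may read low. If cold stretches are scored as normal, try each bat's 80th percentile of all readings minus 3°C, a rule of thumb that works only if that percentile falls among warm readings.

Differences between bats could also hide it, since each contributes only about a week of weather. If the cold nights fell on reproductive females, for example, their reluctance to use torpor could cancel the effect. Keep bat as a random intercept and split temperature into each bat's mean and the daily deviation from it.

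Before refitting, look at the slope's confidence interval. If it includes the effect you expected, the result is simply inconclusive. If it's tight around zero and survives these checks, report that, labelling the extra models exploratory, and look at minimum skin temperature, because cold may be making torpor deeper without lengthening it.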